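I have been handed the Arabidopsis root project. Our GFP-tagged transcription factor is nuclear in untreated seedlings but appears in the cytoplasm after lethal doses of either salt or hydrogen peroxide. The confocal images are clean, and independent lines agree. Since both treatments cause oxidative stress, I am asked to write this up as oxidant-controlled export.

Dying root cells might be losing many nuclear proteins, which would look just as clean and reproducible. I need a nuclear paralog of similar size, tagged the same way and imaged in the same root zone at matching times before rupture. I will compare both proteins with untreated roots under salt and again under peroxide, because one stress could be selective and the other indiscriminate. Where only my factor moves, I can report selectivity relative to that paralog. Where both move, release is not specific to my factor. The shared mechanism will have to wait.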